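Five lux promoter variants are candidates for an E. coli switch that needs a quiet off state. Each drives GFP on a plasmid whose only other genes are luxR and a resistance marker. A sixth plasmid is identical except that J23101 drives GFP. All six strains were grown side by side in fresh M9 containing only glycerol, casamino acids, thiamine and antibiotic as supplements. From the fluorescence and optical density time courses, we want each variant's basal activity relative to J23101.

Begin with how the signal accumulates. For a stable reporter, background-subtracted fluorescence F rises in proportion to cell density and promoter activity p:

dF/dt = k × p × OD.

Here OD is blank-corrected, and k collects copy number, translation, cassette burden and detector gain. Averaging S = (dF/dt)/OD over exponential growth thus estimates kp. Matched constructs growing alike share k, so it cancels in a ratio.

Now allow the conditions to repress the standard by a fraction r:

S(variant)/S(J23101) = p(variant)/[p(J23101) × (1 − r)].

That extra factor matters when reference cells hold both LuxR and its inducer, 3-oxohexanoyl-homoserine lactone (AHL). Together they can repress J23101, making an identically treated reference too low.

These cells have LuxR, but the medium contains no AHL and they have no synthase to make it. Hence r = 0, and the ordinary calculation of Relative Promoter Units holds:

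RPU = S(variant)/S(J23101).

Use the sixth strain exactly as grown, and record that it carried LuxR without AHL. The variant with the lowest ratio has the quietest off state.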